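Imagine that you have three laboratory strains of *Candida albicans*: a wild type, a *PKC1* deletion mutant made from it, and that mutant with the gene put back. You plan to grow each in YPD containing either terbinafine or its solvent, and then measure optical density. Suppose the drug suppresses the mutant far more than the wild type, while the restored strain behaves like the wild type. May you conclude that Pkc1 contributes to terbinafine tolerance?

Yes, you may. Some of you will hesitate, because terbinafine and Pkc1 come with a warning, so let us recall when it applies. In one clinical isolate grown in YPD, the selective Pkc1 inhibitor cercosporamide makes fluconazole and fenpropimorph more effective, but does not do so for terbinafine. Staurosporine does it for all three. Someone who trusted selectivity alone could dismiss the kinase by mistake. That is why a chemical test with terbinafine starts with staurosporine and turns to genetics for proof.

Now look at what goes into our wells. There are cells, medium, solvent and terbinafine. We have no kinase inhibitor, and so no inhibitor pairing to go wrong. We are already doing the genetics, and the ordinary analysis holds.

Start the three strains at the same cell density, in replicate wells, with and without the drug. Keep the solvent equal throughout, incubate them together, and read them at 600 nm. Subtract the reading for medium alone. Then, for each strain, divide growth with terbinafine by that strain's own growth without it. You do this because a mutant may grow poorly anyway, and you don't want to count that as drug sensitivity.

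Next, make two comparisons. Set the mutant's fraction against the wild type's, and a lower value tells you that the mutant is hypersensitive. Then look at the restored strain. This is the comparison that carries the argument, because an unrelated change picked up while making the mutant would still be there after you returned *PKC1*. If tolerance comes back with the gene, the loss of that gene explains the sensitivity.

In our example, both comparisons come out that way, and you need no inhibitor to confirm them. Write down that Pkc1 contributes to terbinafine tolerance in these laboratory strains.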